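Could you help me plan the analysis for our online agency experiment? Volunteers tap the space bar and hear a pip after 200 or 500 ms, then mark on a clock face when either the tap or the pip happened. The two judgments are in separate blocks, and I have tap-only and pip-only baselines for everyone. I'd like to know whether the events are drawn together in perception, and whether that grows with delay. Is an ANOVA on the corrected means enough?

Even in separate blocks, people occasionally time the wrong event. That pulls both means inward by approximately error rate × delay, so your ANOVA could find both effects with perception unchanged.

1. Express reports relative to the tap, keeping those near the other event.
2. Fix each volunteer's tap and pip distributions from their baselines, adding the delay for pips.
3. Fit each volunteer a mixture in which a fraction p of reports comes from the other event's distribution.
4. Compare its AIC with null (p = 0) and causal-inference fits before calling anything perceptual, treating gaps below about 2.5 as ties.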